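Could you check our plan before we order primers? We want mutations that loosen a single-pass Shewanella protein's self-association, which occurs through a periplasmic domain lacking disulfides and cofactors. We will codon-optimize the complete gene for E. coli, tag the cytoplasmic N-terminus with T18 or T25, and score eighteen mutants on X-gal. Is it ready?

Foreign codon usage would be most people's concern, but you are optimizing it.

Mine is that your test may be too forgiving. When surviving activity can drive a full response, partial damage disappears. Dendritic cells that have lost some antigen-display molecules can still stimulate T cells normally, probably because abundant test peptide compensates.

Your membrane anchor might likewise compensate for poor binding, by crowding the fusions or placing them near bridging proteins, and you would discard useful mutants. Full-length E. coli MreC hides defects, though for your protein this remains a suspicion.

Order primers for the whole periplasmic domain too, and make it your primary construct. Leave off the tail, anchor and any signal peptide so that it stays cytoplasmic. Tag its N-terminus and mutate both partners. If wild type signals strongly, compare the two designs, blot the negatives, and keep stable mutants that fade even if only as isolated domains.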